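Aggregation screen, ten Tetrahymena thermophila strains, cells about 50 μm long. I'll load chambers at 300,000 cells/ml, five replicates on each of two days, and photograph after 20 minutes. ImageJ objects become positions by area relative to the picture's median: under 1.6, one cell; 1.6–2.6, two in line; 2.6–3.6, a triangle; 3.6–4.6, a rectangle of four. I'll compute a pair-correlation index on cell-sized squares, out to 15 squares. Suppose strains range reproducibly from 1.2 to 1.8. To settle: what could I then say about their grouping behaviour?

Your splitting rule depends on the median object being a single cell. Assuming a chamber about 0.1 mm deep, you will have roughly 30 cells per square millimetre, covering only a few percent of the image, so singles should dominate. An occasional large cell will become two, and an overlapping pair one. Placement errors will be about one square, against a range of fifteen, and cells in a clump will still be recorded as close neighbours. Creating a spread of 0.6 would take frequent, strongly strain-specific mistakes, which is unlikely when each picture's median already adjusts for cell size.

The other consideration is that positions do not reveal why cells gather. Attraction, slowing after encounters and a shared response to local conditions can all raise pair correlation. That limits claims about mechanism, while leaving the measured clustering real.

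You could say that the strains differ reproducibly in their tendency to group under these chamber conditions, with roughly 20% to 80% more neighbours than random placement predicts over the distances your index summarises. The splitting rule is unlikely to overturn that, and the index is a reasonable basis for ranking strains, though it would not by itself demonstrate adhesion or cooperation.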